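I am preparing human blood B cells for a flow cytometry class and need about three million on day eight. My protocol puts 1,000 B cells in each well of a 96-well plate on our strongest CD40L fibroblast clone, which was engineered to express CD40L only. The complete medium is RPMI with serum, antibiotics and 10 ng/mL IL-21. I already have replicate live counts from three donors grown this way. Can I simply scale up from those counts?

The usual approach is to keep the strongest feeder and scale from pilot yields, and its weakness appears when the culture also contains IL-4. Together with IL-21, even 1 ng/mL of that cytokine can reduce survival and expansion, more severely on high-CD40L cells. Someone who needed it for IgE would do better during the first week with numerous low-expressing feeders.

Your medium contains no IL-4, and your fibroblasts were not engineered to supply any. You therefore have no reason to change clones or run an interaction experiment, and you can scale up as planned.

Average the absolute live B-cell counts per well for each donor. Divide three million by the lowest of those three averages, round up, and add spare wells to cover losses during harvesting and washing. Keep the plate format, feeder number, feeding schedule and harvest day the same as in the pilot, since your estimate applies to those conditions.

Use one of the same donors if you can, or allow a wider margin for a new one. Count the pooled live cells before dividing them among the students.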